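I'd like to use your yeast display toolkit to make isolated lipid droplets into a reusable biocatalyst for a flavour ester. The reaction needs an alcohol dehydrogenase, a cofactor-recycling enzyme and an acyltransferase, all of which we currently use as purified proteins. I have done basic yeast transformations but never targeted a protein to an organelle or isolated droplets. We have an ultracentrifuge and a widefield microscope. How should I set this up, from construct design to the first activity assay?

I don't have a toolkit of my own, but standard Saccharomyces parts will do. I'd display each enzyme in a separate strain and mix the droplets, which lets you adjust ratios and replace any failure with purified protein. It also avoids the fusions competing for droplet surface. Sharing droplets doesn't always cost activity, so if you later want all three in one strain, compare it with the mixture by assay and blot.

1. Fuse each enzyme through a flexible 15-residue linker to GFP and a droplet anchor. Try Erg6 and a plant oleosin, keeping the anchor away from termini needed for activity or oligomerisation. The enzymes should face outward to reach their water-soluble cofactors. If your acyltransferase is Atf1, try it without an anchor too, as it binds droplets naturally.

2. Express from low-copy plasmids with the TEF1 promoter, including an anchor-GFP control. Grow to early stationary phase and look for GFP around droplets stained with a far-red neutral lipid dye. Widefield is adequate.

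3. Spheroplast 500 mL of culture with Zymolyase, then Dounce on ice in 12% Ficoll 400, 10 mM Tris pH 7.4 and protease inhibitors. Avoid detergents, and omit EDTA for zinc-dependent dehydrogenases.

4. Overlay with 8% Ficoll and then buffer, and spin at 100,000 g for an hour at 4 °C in a swinging-bucket rotor. Collect the pad, refloat once and blot for intact fusions. Use it that day without freezing.

5. Test each droplet type with its two purified partners, then combine all three. Start with 0.5 mL in sealed glass vials at 30 °C and pH 7.5, containing 1 to 5 mM substrate, 0.5 mM NAD(P)H, excess recycling substrate and acyl donor. Include the control droplets, since yeast has its own dehydrogenases and esterases.

6. Sample at 0, 1 and 4 hours, extracting whole reactions with hexane and an internal standard for GC, because ester partitions into the droplets. For reuse, refloat a parallel reaction and measure carried-over ester at each restart.

If a fusion is inactive, move the anchor to the other terminus, then try attaching purified enzyme through SpyTag and SpyCatcher. If your acyltransferase needs acyl-CoA, budget for that early, as it will probably dominate the cost.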